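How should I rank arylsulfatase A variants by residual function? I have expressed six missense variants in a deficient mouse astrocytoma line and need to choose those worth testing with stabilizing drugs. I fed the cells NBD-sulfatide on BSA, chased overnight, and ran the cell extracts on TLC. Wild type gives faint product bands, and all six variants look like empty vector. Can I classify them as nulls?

Not yet. Most fluorescent product leaves the cells, so any evidence of residual activity probably went out with your chase medium. BSA also loads sulfatide poorly. Because this lipid is anionic, a cationic transfection reagent can carry it much as it carries DNA. Expect three to four times the uptake with FuGENE HD.

For each subconfluent 35 mm dish, dissolve 5 nmol dried NBD-sulfatide in 1.5 µL methanol, mix with 1.5 µL FuGENE HD, and add to phenol-red-free medium. Load for 6 hours at 37 °C, wash, and chase for 18 hours.

Put the chase medium through conditioned C18, wash with 4 mM HCl, elute with chloroform/methanol (1:1), and dry. Redissolve and run TLC in chloroform/methanol/acetic acid (190:9:1) beside NBD-labeled sulfatide, galactosylceramide and fatty acid. Rank variants by released products per milligram of cell protein above empty vector, checking that galactosylceramide appears and loading is comparable.

Evidence for the loading gain is limited, so first compare uptake and viability against BSA in a few dishes.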